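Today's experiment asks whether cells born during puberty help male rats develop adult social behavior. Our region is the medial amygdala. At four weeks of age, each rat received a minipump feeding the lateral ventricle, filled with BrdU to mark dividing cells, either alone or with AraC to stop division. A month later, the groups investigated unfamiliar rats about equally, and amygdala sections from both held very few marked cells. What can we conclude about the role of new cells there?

We can conclude almost nothing yet. Drugs in the ventricle act mainly on progenitors close to it. Even over four weeks, these two appear to miss the medial amygdala, probably because they are cleared on the way. The evidence is qualitative, so I can't give you a cutoff distance.

First, take BrdU out of the pump and inject both groups intraperitoneally, daily throughout treatment. The customary range is 50–200 mg/kg. Use the lowest dose that gives reliable counts without slowing growth, and treat the counts as relative.

Now, here is what matters most. You have fixed the label, but the AraC may still be missing its target. So compare AraC with vehicle before your main experiment, counting both the amygdala and the anteroventral periventricular nucleus. In each, knockdown is one minus the mean AraC count over the mean vehicle count.

If both fall, proceed. If neither falls, check delivery and dose. If only the periventricular count falls, validate a local infusion or choose another target. Unchanged behavior becomes informative only once you have demonstrated knockdown in the amygdala itself.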